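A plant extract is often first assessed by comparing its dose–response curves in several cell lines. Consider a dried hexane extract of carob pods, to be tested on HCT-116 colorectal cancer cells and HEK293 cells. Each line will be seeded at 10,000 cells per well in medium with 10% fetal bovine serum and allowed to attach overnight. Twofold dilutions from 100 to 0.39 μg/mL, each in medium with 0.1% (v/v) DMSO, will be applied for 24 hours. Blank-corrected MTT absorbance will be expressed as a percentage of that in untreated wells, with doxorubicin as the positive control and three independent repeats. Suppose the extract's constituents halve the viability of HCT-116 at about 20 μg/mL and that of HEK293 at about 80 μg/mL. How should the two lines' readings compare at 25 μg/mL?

Your cells attach overnight, resume dividing, and then meet the extract along with 0.1% DMSO. The untreated wells lack that solvent, but both lines generally tolerate it well for 24 hours, and a shift of a few percent would barely affect a fourfold difference in potency. Starting from 10,000 cells, they should still be metabolically active when MTT arrives.

At that point, surviving cells reduce the dye, and any reducing compounds left from the extract could do so too. Carob is rich in polyphenols, but hexane mainly extracts lipids and leaves those polar compounds behind. At 25 μg/mL, direct reduction is unlikely to be appreciable, and it would add similar absorbance to both lines. A cell-free well containing extract would show it.

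The cells also feel each medium change, and HEK293 cells hold on loosely. To erase the expected gap, however, treated HEK293 wells would have to lose roughly 40% of their viable cells beyond any loss from the controls. That is unlikely with gentle aspiration at a dose well below their half-effect concentration.

At 25 μg/mL, which is one of your dilution points, HCT-116 should therefore read clearly lower than HEK293. Assuming a Hill slope near one, rough values are 45% of untreated for HCT-116 and 75% for HEK293. Steeper curves would widen the gap, to about 40% and 90% at a slope of two.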